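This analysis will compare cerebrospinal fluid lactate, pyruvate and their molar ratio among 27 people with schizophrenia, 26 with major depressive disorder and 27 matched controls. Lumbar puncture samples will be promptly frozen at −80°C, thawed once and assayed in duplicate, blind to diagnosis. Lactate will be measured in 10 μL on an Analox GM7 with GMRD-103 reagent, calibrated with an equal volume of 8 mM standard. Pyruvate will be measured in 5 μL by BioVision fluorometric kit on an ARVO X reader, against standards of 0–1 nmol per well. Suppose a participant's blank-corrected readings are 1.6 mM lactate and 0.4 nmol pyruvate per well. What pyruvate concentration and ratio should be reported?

The first place you could lose pyruvate is between the needle and the freezer. In blood, cells keep making lactate and lactate dehydrogenase shifts the balance between the two, which is why immediate deproteinization is usual. Clear cerebrospinal fluid has very few cells, little of that enzyme and very little NADH to drive the reduction. Pyruvate can also degrade chemically, but prompt freezing at −80°C and a single thaw leave little opportunity. Turning a true ratio of 15 into 20 would require losing a quarter of the pyruvate, which is unlikely with this handling unless a sample is bloody or left warm.

After thawing, you describe no extraction or predilution, so nothing is left in a pellet and there is no recovery factor to apply. The Analox measures oxygen consumption as lactate oxidase converts lactate to pyruvate, but that happens in a separate aliquot and cannot feed the pyruvate assay. Sample and standard volumes are equal, so 1.6 mM needs no volume correction.

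In the plate, pyruvate is oxidized to generate peroxide, which develops the fluorescent signal. Reductants such as ascorbate could divert some of that signal, and a blank would not correct for it. However, 5 μL is diluted about twentyfold in a typical 100 μL reaction, which limits interference, and your reading gives no hint of substantial suppression. It also sits comfortably within the standards. Because those standards are expressed as amount per well, you divide by the original 5 μL of fluid, and the added buffer does not enter the calculation.

That gives 0.4 nmol divided by 5 μL, so report pyruvate as 0.080 mM (80 μM). The lactate-to-pyruvate molar ratio is 1.6 divided by 0.080, or 20. Both values are physiologically plausible for cerebrospinal fluid.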